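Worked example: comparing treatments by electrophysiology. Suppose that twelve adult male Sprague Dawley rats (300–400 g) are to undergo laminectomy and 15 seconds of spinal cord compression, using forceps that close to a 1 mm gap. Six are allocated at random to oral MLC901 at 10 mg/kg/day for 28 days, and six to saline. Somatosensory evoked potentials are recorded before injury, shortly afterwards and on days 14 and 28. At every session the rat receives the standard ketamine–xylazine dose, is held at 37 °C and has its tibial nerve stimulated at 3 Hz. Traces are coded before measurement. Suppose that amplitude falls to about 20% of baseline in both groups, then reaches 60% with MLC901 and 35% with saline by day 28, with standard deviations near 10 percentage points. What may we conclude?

Let's start with what differs between our traces besides treatment. Each is recorded under anaesthesia, which can alter evoked potentials, so we are relying on that effect cancelling. Ketamine–xylazine preserves these responses comparatively well, every rat is expressed against its own anaesthetised baseline, and both groups share the same dose, temperature and schedule. Any tolerance from four exposures should therefore affect both. An injured cord might be more sensitive to anaesthetic than an intact one, which could shift our absolute percentages, but both groups started from the same 20%.

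Where could the cancellation fail? MLC901 might change anaesthetic clearance, leaving treated rats at a different depth. To explain 60% against 35%, however, that would have to raise amplitude about 1.7-fold. That is a lot to ask of a modest change in depth with this regimen, and nothing here suggests such an interaction.

Now we can size up the difference. With six rats per group and standard deviations of 10, its standard error is about 5.8 points. Our 25-point gap thus has a 95% confidence interval of roughly 12 to 38 points, with p around 0.002.

We may conclude that MLC901 at this dose improved recovery of somatosensory evoked potential amplitude by day 28 in this rat compression model, beyond the spontaneous recovery seen with saline. That supports better function of the ascending sensory pathway, although it does not tell us whether axons were spared, remyelinated or regrown, or whether the rats walk better.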